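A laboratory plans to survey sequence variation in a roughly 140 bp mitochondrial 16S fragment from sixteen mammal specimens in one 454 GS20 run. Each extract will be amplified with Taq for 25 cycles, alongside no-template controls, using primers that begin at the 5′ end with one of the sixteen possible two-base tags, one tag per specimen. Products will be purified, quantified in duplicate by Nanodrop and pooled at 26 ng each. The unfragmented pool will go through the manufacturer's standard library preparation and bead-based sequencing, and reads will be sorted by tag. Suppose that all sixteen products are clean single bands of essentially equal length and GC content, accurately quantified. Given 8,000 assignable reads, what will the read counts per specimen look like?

Equal masses of equal-length products give you equal numbers of molecules, so sampling alone would give 500 reads per specimen with a standard deviation of about 22. That assumes, though, that every molecule has the same chance of becoming a read, and your tags sit exactly where the library enzymes work.

Taq adds an untemplated A with an efficiency that depends on the terminal bases. Polishing should remove most of that, but the polishing polymerase also nibbles and refills the ends, and AT-rich ends fray more readily than GC-rich ones. The kinase must then phosphorylate the first tag base itself, and the ligase must join an adaptor directly to it. Both are sensitive to terminal sequence. In sheared DNA these preferences average over many different ends, but in your unfragmented pool every molecule from a specimen has the same ends.

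The effect needs to be only about 10% to stand out from sampling noise, and it is likely to be much larger. A usable molecule needs an adaptor at each end, so a 1.5-fold advantage per end becomes more than twofold overall. Nanodrop readings come before this selection and cannot reveal it. Column purification and bead amplification should matter much less, because the products are so alike and the amplification primes on shared adaptors.

Expect systematically unequal counts, clustering mainly by the first, 5′ base of the tag, with a weaker influence of the second. As a rough estimate, the spread could be several-fold, from a hundred or two for poor tags to around a thousand for favoured ones. My best guess is that tags starting with C will do well and those starting with T poorly, although the ranking needs measuring with your kit. Give all primers the same few 5′ bases with the tag just inside, or use fusion primers carrying the 454 adaptors. If you keep these primers, budget depth for the weakest tag and do not interpret counts as abundance.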